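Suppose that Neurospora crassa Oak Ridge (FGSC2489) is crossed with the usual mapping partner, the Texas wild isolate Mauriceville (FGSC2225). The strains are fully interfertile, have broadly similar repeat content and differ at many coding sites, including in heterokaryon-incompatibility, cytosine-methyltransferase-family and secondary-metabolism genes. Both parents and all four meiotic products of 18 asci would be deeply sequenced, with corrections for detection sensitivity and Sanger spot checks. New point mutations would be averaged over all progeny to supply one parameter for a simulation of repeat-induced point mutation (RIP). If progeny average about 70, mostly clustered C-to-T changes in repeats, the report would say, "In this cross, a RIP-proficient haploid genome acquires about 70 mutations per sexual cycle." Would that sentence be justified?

I first need to know whether the count is real. Deep sequencing of both parents excludes inherited variants, complete tetrads let me check segregation, and the sensitivity corrections and Sanger checks address calling errors. Clustered C-to-T changes in repeats point to RIP, so I can accept about 70 mutations per progeny.

But the sentence assigns that number to a RIP-proficient haploid genome. RIP acts in the two parental nuclei before they fuse, and each meiotic product then inherits, on average, half of each parent's mutations. The progeny mean is therefore the mean of the two parental rates. I would get 70 if each parent acquired 70, but also if one acquired 140 and the other none. More asci would not make the pooled mean distinguish those cases.

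Can I assume the parents behave alike? Similar repeat content gives them similar targets, but says nothing about their machinery. Full fertility doesn't establish that RIP works in both nuclei. And they differ in cytosine-methyltransferase-family genes, the family containing RID and DIM-2, which mediate RIP. Those variants may be harmless, or shared cytoplasm may let one nucleus complement the other, but nothing stated establishes either. The simulation parameter could thus be up to twofold too low for a proficient genome.

The planned data can resolve this. The parents' many sequence differences should allow mutations to be assigned to their genome of origin, using flanking markers and tetrad segregation.

So the sentence is not justified by the average alone. I would count mutations separately for the Oak Ridge and Mauriceville genomes, correcting for each one's callable repeat sequence, before choosing the parameter. Until then, I would write, "Progeny of this cross carried an average of about 70 new point mutations, mostly characteristic of RIP."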